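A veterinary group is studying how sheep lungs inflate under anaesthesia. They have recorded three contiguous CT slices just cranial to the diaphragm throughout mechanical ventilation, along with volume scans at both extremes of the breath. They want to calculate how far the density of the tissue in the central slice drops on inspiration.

Each frame samples whichever tissue currently occupies the plane. Inspiration carries the original tissue d millimetres caudally. If inspiratory density rises cranially by g HU/mm, the plane reads g × d above that tissue. Hence, taking inspiration minus expiration,

tissue change = observed change − g × d.

In pigs, g is around +3, so denser arrivals make the observed fall conservative. Even porcine findings are mixed, and sheep need their own measurement. Obtain g by regressing inspiratory slice density on position and d by deformable registration, then verify against tracked tissue.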